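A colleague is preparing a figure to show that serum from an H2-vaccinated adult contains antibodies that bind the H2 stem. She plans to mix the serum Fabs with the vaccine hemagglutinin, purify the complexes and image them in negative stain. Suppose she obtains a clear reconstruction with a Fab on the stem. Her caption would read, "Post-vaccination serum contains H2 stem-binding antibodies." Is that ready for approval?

Yes. Trouble arises when an H2 map is treated as the complete set of boosted sites, because Fabs can newly appear on H1 while going unseen on H2, a finding limited to one epitope in one person. Her caption claims only the presence of something she can see. Whether other Fabs detach during purification or fall below the detection limit, the stem-bound Fab remains valid evidence of stem binding. An H1 map could not change that conclusion. She should use the H2 reconstruction and keep the caption as written.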